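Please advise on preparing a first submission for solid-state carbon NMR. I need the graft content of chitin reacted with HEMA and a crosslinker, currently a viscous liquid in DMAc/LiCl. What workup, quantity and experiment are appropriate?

Submit about 200 mg of thoroughly extracted, dry powder and request quantitative carbon-13 multiCP with magic angle spinning. Remove any crosslinked poly(HEMA) particles before adding water. Otherwise chitin precipitates around them, extraction cannot dissolve them, and NMR counts them as graft. Fine gel or trapped chains may still remain, so report apparent graft content.

1. Stop the reaction with air and a little hydroquinone. Use a hood and suitable gloves for DMAc.
2. Dilute fivefold with dry DMAc/LiCl, centrifuge at about 1,450 g for 10 minutes and filter the supernatant through a 10 to 16 µm sinter. These are starting conditions for chitin, so check a drop by microscope, diluting further and spinning longer if particles remain. Wash, dry and weigh any pellet. If infrared shows chitin in it, the filtrate may be unrepresentative.
3. Pour the filtrate slowly into ten volumes of vigorously stirred water. Chop or blend any lumps.
4. Wash with repeated water changes for two to three days, until the washings approach the conductivity of fresh water or stay clear with silver nitrate. Residual LiCl holds moisture and can impair probe tuning.
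5. Soxhlet extract with methanol for 24 to 48 hours to remove monomer, soluble homopolymer and remaining DMAc.
6. Vacuum dry at 40 to 50 °C to constant mass and record the yield. Grind finely, with liquid nitrogen if tough, and store desiccated. A 4 mm rotor takes roughly 50 to 100 mg, but confirm the size with the facility.
7. Include chitin taken through the same procedure without monomer and, ideally, a weighed chitin/poly(HEMA) blend to check quantitation.
8. Ask for spinning at about 12 to 14 kHz on a 400 MHz instrument, with delays set from measured proton relaxation. If multiCP is unavailable, ordinary CP/MAS with a 1 to 2 ms contact time gives an estimate when calibrated against blends. Fully relaxed direct polarisation is quantitative but can take days.
9. Integrate chitin C1 near 104 ppm and the methacrylate quaternary carbon near 45 ppm. Avoid the carbonyls and the 55 to 70 ppm region, where the polymers overlap. Apparent grafting, as a percentage of chitin mass, is 100 × (area at 45 ppm / area at 104 ppm) × 130/203.

Tell the operator which crosslinker you used, since a dimethacrylate also contributes at 45 ppm. Sharp peaks near 35 and 38 ppm indicate residual DMAc and call for more washing.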